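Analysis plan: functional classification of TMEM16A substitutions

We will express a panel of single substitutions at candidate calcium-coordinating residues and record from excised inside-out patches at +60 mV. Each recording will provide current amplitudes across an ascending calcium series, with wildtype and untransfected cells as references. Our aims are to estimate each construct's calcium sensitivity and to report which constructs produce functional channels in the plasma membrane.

The customary test of function would be a final pulse of very concentrated calcium or strontium. We will not rely on it, because these substitutions weaken activation by both ions and could make working channels appear absent.

Our control is chosen for how well it tolerates the mutations. Cadmium has a wildtype EC50 near 1 mM, against 1 µM for calcium, but generally retains submillimolar to millimolar potency in single mutants, including those without an added cysteine.

After piloting 10 µM to 10 mM cadmium on wildtype and the most impaired constructs, we will end every recording with 10 mM CdCl₂ in 140 mM NaCl and 10 mM HEPES, pH 7.2, without chelators. Responses will count only if they are reversible and absent from untransfected patches.

Constructs responding only to cadmium will be classified as functional with impaired calcium activation. Those responding to neither ion will remain unresolved. We will fit I = Imax/[1 + (EC50/c)^h], with concentration c and Hill coefficient h, and report EC50 as a lower bound wherever no plateau appears. Cadmium currents will not be assumed maximal.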